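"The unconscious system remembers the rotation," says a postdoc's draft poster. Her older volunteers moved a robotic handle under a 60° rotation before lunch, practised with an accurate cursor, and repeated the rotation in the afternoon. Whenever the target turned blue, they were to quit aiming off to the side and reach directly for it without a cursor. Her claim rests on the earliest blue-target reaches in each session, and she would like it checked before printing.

The claim needs a different measurement. Volunteers who occasionally miss the switch carry part of their aim into blue-target reaches. In the morning they are still discovering that aim, whereas in the afternoon they retrieve it at once. The same lapse rate therefore inflates the afternoon more, and can even conceal reduced adaptation. An advantage that fades as overall performance converges would be a warning, although it would not measure leakage directly.

I would replace the rotation with a cursor fixed 15° off target for 80–100 four-target cycles per session, telling volunteers why they should ignore it and reach straight. Finish each session with about ten no-feedback cycles, preceded by matching pauses. Between sessions, reverse the clamp until median hand angle stays within 5° of the target for six cycles, then give at least thirty accurate-feedback cycles.

Such washout can itself lower later aftereffects by a few degrees. She should therefore test in both directions and compare the afternoon with a group whose first exposure follows the same amount of accurate-feedback practice.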